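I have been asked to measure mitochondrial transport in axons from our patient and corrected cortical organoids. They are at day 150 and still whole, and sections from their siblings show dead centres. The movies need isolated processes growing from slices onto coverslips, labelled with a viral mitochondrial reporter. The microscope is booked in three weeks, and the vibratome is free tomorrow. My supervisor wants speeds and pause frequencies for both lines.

I will have no axons to film unless the slices attach, so I need the vibratome on plating day. Cutting tomorrow might limit necrosis, but even a few days of floating can leave slices unable to stick to glass. I can accept the dead centres, which tend to fall out and leave living rings that sprout.

Seven days before imaging, I will add the reporter to whole organoids, choosing smaller ones. The next evening, I will put coverslips in 0.1 mg/mL poly-D-lysine overnight.

Five days before imaging, I will rinse and dry the glass, coat it with Matrigel for an hour at 37°C, and rinse with saline. I will embed both lines in 3% low-melt agarose, cut at 250 µm in ice-cold buffered saline, and plate after just 1–3 hours in the incubator.

I will check attachment when feeding two days later, and stain after filming so that I do not count astrocytic processes as axons. The evidence on timing is only qualitative, so any delay would first need testing against same-day slices from this batch.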